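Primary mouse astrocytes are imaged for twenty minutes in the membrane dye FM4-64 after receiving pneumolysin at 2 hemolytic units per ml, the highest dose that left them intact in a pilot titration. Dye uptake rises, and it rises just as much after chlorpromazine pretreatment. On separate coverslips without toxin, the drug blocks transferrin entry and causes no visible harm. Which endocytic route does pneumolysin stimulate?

The toxin dose sits at the edge of tolerance, and that edge was located without chlorpromazine. The drug inserts into membranes and may shift it downward.

Let L be the damage threshold for toxin alone and L′ the threshold with drug. Any dose between L′ and L compares intact astrocytes with injured ones, whose leakage or repair could conceal inhibition. A fair comparison therefore needs a dose below both. Evidence is sparse, the mechanism is unsettled, and L′ has no universal value, so measure it.

Try 0.25, 0.5, 1 and 2 units per ml, each with vehicle, drug, toxin and combined groups. On sister coverslips, count the propidium iodide-positive fraction over the same twenty minutes. Select a stimulating dose with less than roughly 5% positive cells and no increase from chlorpromazine, or else choose another inhibitor.

Starting brightness cancels in F(t)/F(0). Dividing that by its toxin-free counterpart, drug alone for the combination, accounts for basal uptake. Compare the resulting areas within each preparation, then seek agreement from dynasore and potassium depletion under equal scrutiny.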